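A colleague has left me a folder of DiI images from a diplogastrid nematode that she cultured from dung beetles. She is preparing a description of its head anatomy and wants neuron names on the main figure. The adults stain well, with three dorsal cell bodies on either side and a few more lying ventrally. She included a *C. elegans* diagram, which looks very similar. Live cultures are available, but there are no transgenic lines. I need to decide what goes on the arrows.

The resemblance cannot supply the names. Homologous neurons can gain or lose dye uptake while the overall picture stays the same. *Pristionchus pacificus* has a dorsal trio just like the ASK, ADL, ASI row of *C. elegans*, yet its cells are most likely ADF, ASK, ADL. One more stained cell in front and one fewer behind are enough to make every copied label wrong. Her species could have either arrangement, or another, so I have to build its map myself.

Most of my effort should go into axons. I will collect finely spaced stacks through the nerve ring and seek a cell whose axon enters laterally, without using the amphid commissure, and then forks dorsally and ventrally. That is my ADL candidate. Finding it in the middle would favor the *C. elegans* arrangement, while finding it last would favor that of *P. pacificus*.

Next I will map DiO as a separate marker. It picks out ADL and the more ventral ASJ in *P. pacificus*, but here I must learn what it fills by comparing it with the traced cells.

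Then I will propose names for the neighbors from their positions around ADL, using Nomarski optics to include unstained nuclei. Reporters would help eventually, although even *odr-7* and *odr-3* promoters would first need characterizing in this animal.

Only afterward will I follow dendrites to their tips. Two cilia on a bulbous base would support ADF for the front cell. The count alone cannot decide, since ADL has two in *C. elegans* and one in *P. pacificus*, and a tight pair may blur together. I will measure distances afresh and disregard order within the channel.

Finally, I will repeat this on both sides of several adults. The legend will call the names provisional homologies, and any cell I cannot anchor will get a number.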